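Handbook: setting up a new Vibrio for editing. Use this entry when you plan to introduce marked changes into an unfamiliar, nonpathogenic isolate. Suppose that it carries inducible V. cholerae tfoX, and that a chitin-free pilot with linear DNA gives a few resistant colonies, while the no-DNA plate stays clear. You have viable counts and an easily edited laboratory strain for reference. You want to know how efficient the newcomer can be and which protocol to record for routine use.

Compare tfoX alone with tfoX plus qstR before recording a protocol. Competence needs both regulators, and where QstR is limiting, supplying it can lift transformation more than a hundredfold. That figure rests on a single strain, so measure the gain in yours.

1. Prepare a second version of the isolate with an IPTG-inducible tfoX-qstR plasmid such as pCS32. Retain tfoX, since qstR by itself yields very few transformants.

2. Grow independent cultures of both versions at 30°C in LB plus 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl, starting with 100 μM IPTG. Replication separates a gain from culture variation.

3. Add 300 ng linear donor to cells in 28 g/liter Instant Ocean. Arms of 3 kb are a reasonable start. Include no-DNA tubes to reveal background resistance and a strong transformer to show that the procedure works.

4. Divide resistant colonies by viable cells, so that growth differences do not mislead you. Write zeros as below detection.

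5. Keep co-expression if it gives a large gain, and default to it if you cannot compare. Two high frequencies mean that tfoX suffices. Two low frequencies lead to step 6. Two blanks lead to step 7, as qstR should not be expected to rescue a strain yielding nothing.

6. Test quorum sensing, which can also limit competence. Cure the tfoX plasmid from a copy, introduce PluxCDABE-gfp, dilute 1:5,000 and shake overnight at 30°C. Compare GFP/OD600 with a quorum-proficient strain. If the signal is low and the LuxR-type regulator is intact, try deleting luxO while still inducing tfoX. A normal signal predicts no benefit.

7. For unresolved failures, measure competence transcripts with and without induction, because genes can be present yet stay off. If they rise normally, examine the nuclease Dns. If most do not, try a valued isolate's own tfoX, and move to another host if that fails too.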